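How can a protein carry a purification tag and still escape capture? Some histidine-tagged proteins joined to positively charged peptides slip through nickel columns that catch other tagged proteins well. The tag is possibly tucked away in these particular fusions. More generally, a detection method can work in every comparison sample and fail in the one where its site is concealed.

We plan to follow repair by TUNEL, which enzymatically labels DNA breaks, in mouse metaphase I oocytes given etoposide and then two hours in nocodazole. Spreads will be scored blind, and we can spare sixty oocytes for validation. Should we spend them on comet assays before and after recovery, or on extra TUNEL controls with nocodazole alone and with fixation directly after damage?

Those extra controls resemble the well-behaved proteins: they show that the reagent works elsewhere. The recovered oocytes resemble the awkward fusion, and any ends concealed in them would be counted as mended.

Spend the oocytes on comets. Bivalents become disorganised when damage is followed by recovery without microtubules, and neither extra control reproduces that combination. TUNEL can then read lower than in repairing oocytes although damage persists, probably because the enzyme is excluded. Run comets on undamaged, freshly damaged and recovered oocytes, with and without nocodazole, and score cruciform bivalents on your spreads. Persistent tails with faint TUNEL and disordered bivalents would indicate undetected damage.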